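A pharmacologist would naturally assume that a stronger stimulus gives a clearer test. Yet lidocaine, which needs two ion channels to release the peptide CGRP from mouse nerves at 10 mM, recruits a channel-independent route at 30 mM. Nerves lacking the channels then respond much like normal ones.

Plant geneticists follow the movement of a silencing RNA by the bleaching it causes around leaf veins. Mutants with poor cell-to-cell transport still bleach, probably because the RNA also travels in sap and through less affected channels. In both cases, the test conditions let something else deliver the outcome, and a real requirement is obscured.

Consider a case from retroviral biochemistry.

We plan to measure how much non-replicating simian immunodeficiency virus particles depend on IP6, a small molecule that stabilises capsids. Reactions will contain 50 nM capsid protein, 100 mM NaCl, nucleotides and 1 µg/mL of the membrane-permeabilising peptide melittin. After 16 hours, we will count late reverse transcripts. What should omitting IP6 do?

Late DNA, like peptide release or bleaching, records success without revealing what sustained it. Omitting IP6 corresponds to deleting the channels, and the substitute could be an envelope that admits nucleotides but still shelters the core. We should suspect that DNA will fall less than expected, making these capsids seem unusually self-sufficient. Unlike the lidocaine dose, this one may need raising.

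In HIV-1 at the same particle input, melittin below about 2.5 µg/mL can support late synthesis without added IP6. The evidence is thin, membrane protection is unproven, and the simian particles need their own calibration. Starting near 10 µg/mL, test a series from 1 to 20, each with and without 40 µM IP6 and with no-dNTP controls. If permeabilisation was inadequate, higher doses should selectively reduce the unsupplemented signal. Work where the ratio between the paired reactions levels off high and supplemented yield remains strong.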